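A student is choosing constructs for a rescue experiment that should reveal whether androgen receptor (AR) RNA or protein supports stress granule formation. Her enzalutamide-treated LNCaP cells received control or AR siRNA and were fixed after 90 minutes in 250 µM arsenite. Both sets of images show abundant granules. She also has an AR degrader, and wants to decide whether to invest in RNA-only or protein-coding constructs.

**1. Can these images guide her choice?**

They cannot. AR knockdown merely slows assembly, and the difference vanishes above about 100 µM arsenite or by about 75 minutes. Her conditions would leave no defect to rescue.

**2. How should she obtain a usable phenotype?**

She should exploit enzalutamide's ability to sensitize cells to mild stress. After 24 hours of 10 µM drug or vehicle, control-siRNA cells receive 0, 10, 20, 50 or 100 µM arsenite for an hour. She takes the lowest dose at which only the combination gives clear granules, probably near 20 µM. She then compares the siRNA groups at 30, 60 and 75 minutes, looking for an early gap that closes. This window is provisional, so she should adjust it to her controls and confirm with another siRNA.

**3. What then decides between the constructs?**

She runs the degrader alongside under those same conditions, verifying that protein disappears while mRNA persists. If only siRNA delays assembly, the transcript is the likely contributor and RNA-only constructs deserve priority.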